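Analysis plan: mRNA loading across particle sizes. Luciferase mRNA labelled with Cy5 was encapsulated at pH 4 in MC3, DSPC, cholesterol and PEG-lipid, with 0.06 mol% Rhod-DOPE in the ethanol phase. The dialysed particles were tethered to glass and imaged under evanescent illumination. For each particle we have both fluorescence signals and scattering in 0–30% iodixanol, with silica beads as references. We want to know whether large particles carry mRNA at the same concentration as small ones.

The anionic Rhod-DOPE was present while MC3 was positively charged, so it was probably captured in the core along with the mRNA. We will therefore expect rhodamine to report volume. Treating it as a shell marker would make uniformly loaded particles seem more dilute as they grow.

1. Fit radius and refractive index to the bead-normalized scattering with a Rayleigh–Gans–Debye model, accounting for field decay. Exclude poor fits and sizes where scattering stops rising.
2. Divide fluorescence by the particle average of exp(−z/d), where z is height and d is the intensity decay length.
3. Set empty particles aside, then fit log intensity against log radius to obtain cargo slope a and dye slope b.
4. Judge concentration from a, which is near 3 for uniform loading. Cy5/rhodamine changes by (r₂/r₁)^(a−b), so it should stay nearly flat if b is also near 3.

Volume scaling rests on limited MC3 evidence, and the core location is inferred. We will check that log rhodamine against log Cy5 has a slope near 1, and that a labelled PEG-lipid batch, which reports area, gives about 2/3.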